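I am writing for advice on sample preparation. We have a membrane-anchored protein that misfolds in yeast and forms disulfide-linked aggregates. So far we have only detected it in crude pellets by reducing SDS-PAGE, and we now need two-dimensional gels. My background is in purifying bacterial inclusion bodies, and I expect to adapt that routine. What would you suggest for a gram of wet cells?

Make one essential change to your routine by dropping the Triton X-100 wash. Aggregates sitting in untreated membranes can dissolve almost completely in reducing focusing buffer, whereas Triton can enlarge them so that they need SDS or guanidine with reductant. Your protein would then look inherently insoluble.

1. Lyse without detergent in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Preclear for 5 minutes at 800 × g, then pellet membranes for 45 minutes at 16,000 × g and 4°C.
3. If you wash at all, use 1 mL of that same buffer.
4. Take the drained pellet up in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for one hour at room temperature.
5. Repeat the long spin at 20°C, and bring the supernatant to 0.5% ampholytes.

Support for this is qualitative and narrow, so verify it. Boil the residue in 4% SDS with DTT and immunoblot it beside an equal proportion of supernatant. Most of the signal should be in the supernatant.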